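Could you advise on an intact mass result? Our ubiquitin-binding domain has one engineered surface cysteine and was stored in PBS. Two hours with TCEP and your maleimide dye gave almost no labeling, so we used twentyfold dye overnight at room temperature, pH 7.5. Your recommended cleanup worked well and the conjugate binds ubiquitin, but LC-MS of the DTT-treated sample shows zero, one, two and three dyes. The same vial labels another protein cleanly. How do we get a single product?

Most likely the cysteine formed a disulfide dimer in storage that TCEP failed to reduce, or TCEP consumed the dye. Forcing the reaction then labeled amines, which DTT cannot reverse and binding assays can miss, so start with fresh protein.

1. Compare untreated, TCEP-treated and DTT-treated aliquots on a nonreducing gel, since DTT hides dimers from your LC-MS.
2. Reduce with 10 mM DTT for 30 minutes at room temperature, longer if dimer remains.
3. Desalt thoroughly into degassed phosphate, pH 6.8, with 1 mM EDTA.
4. Confirm about one thiol per protein with Ellman's reagent.
5. Immediately label 50 µM protein with 1.5 to 2 equivalents for 30 to 60 minutes.
6. Quench with DTT, clean up and repeat LC-MS. Confirm the site by peptide mapping, since intact mass only counts dyes.

If thiol is low without dimer, check the unlabeled mass: +32 or +48 Da suggests irreversible oxidation, requiring a new preparation. If thiol is present but labeling stalls, try five equivalents for two hours, then move the cysteine. Ion exchange can often remove leftover unlabeled protein.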